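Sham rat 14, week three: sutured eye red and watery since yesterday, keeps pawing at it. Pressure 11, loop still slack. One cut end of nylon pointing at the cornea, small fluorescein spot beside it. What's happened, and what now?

The nylon end has almost certainly rubbed a small corneal abrasion or ulcer, probably after the slack loop rotated. It won't heal until the rubbing stops, so deal with it and involve your vet today.

Under brief isoflurane with a drop of proparacaine, trim the end close and rotate the knot away from the cornea, tucking it under conjunctiva if possible. If it won't stay clear, remove the loop. Flush with saline and photograph the stain for comparison.

Usual treatment is antibiotic eye ointment, such as erythromycin, three or four times daily for five to seven days, plus your protocol's analgesic, for example meloxicam at 1 to 2 mg/kg daily. Avoid steroids and repeated topical anaesthetic, since both impair healing, and skip tonometry on that eye until it closes.

Restain at 24 and 48 hours. A superficial defect should close within about three days. Enlargement, a white infiltrate, a deepening crater or pus in the anterior chamber needs the vet immediately and may be a humane endpoint.

Record the episode and decide now whether rat 14 stays in the analysis, since inflammation or scarring could affect immune markers and ERGs. Check the other rats' knots too, as their loops can turn the same way.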